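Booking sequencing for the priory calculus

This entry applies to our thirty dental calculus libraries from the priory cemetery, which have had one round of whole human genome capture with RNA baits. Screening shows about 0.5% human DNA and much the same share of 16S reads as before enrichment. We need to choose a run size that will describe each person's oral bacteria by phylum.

The usual practice is to copy the shotgun budget, but capture can halve the fraction of 16S hits assigned to operational taxonomic units.

1. Book twice the shotgun depth, because a steady 16S share, human content under 1%, and longer human fragments do not rule out this loss.
2. First compare assignment in several libraries before and after capture, because evidence for the factor is limited.
3. Check duplication, since extra copies add nothing.
4. Compare profiles at equal assigned counts, because the remaining reads generally preserve phylum proportions.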